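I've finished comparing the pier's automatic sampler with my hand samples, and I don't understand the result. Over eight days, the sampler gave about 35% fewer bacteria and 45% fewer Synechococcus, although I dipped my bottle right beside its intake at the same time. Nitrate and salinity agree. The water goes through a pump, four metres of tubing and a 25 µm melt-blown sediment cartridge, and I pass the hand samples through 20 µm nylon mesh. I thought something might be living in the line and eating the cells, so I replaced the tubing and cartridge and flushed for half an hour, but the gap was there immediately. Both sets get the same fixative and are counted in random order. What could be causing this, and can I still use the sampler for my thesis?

The sediment cartridge is the most likely cause. A melt-blown cartridge is a thick mat of fibres with only a nominal rating, so it can trap cells far smaller than 25 µm that would pass straight through nylon mesh. That fits the unchanged nitrate and salinity, the greater loss of the slightly larger Synechococcus, and the immediate gap with new parts, which argues against grazers.

You can check in an afternoon. Take triplicates at each of these points, passing all of them through your 20 µm mesh and fixing them immediately:

1. Dip a bottle beside the intake as your reference.
2. Collect water after the pump and tubing, with the cartridge removed. A drop here suggests pump damage or losses in the line, so try a slower flow or a peristaltic pump.
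3. Collect from the same point with the cartridge fitted. A drop that first appears here confirms the cartridge.
4. Let the sampler fill and hold a bottle as usual. Any further drop points to storage or fixative dosing, so check the delivered volume and mixing.

If it is the cartridge, replace it with a single layer of 20 µm nylon mesh in a holder with plenty of area, behind a coarse intake strainer. Rinse or change the mesh daily at first, because a clogged screen also catches small cells. If it blocks too quickly, use a 100 to 200 µm screen, provided the valves tolerate it, and do the fine screening in the lab. If you need to keep a cartridge, start with 35 µm pleated polypropylene, since even pleated ones are fibrous and can lose many cells at 20 µm. Products vary, so repeat steps 2 and 3, and go coarser if the counts still drop. Flush at least three system volumes before each sample.

You should be able to use the sampler for your thesis. After the change, repeat the paired comparison over several days, including turbid water, and keep taking a weekly hand sample. Your existing nitrate and salinity data are fine, but report the sampler's cell counts so far as underestimates and use the hand counts for those eight days. I wouldn't apply a single correction factor, since retention varies with cell type and cartridge loading.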